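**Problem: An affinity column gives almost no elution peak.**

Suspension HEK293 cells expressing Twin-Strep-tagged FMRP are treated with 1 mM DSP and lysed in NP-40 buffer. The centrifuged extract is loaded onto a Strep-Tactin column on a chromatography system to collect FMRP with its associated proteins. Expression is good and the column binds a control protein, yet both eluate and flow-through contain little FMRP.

**Explanation:** The bait probably never reached the column. Millimolar DSP can make FMRP assemblies insoluble, so they are lost during clarification. More resin or slower loading cannot recover them.

**Action:** Cut DSP about a hundredfold, to a starting point of 10 µM. Modest reductions may all fail alike. Expose small aliquots, at the cell density used for full preparations, to 0, 0.5, 1, 5, 10, 25, 50 and 100 µM in PBS. Allow 30 minutes at room temperature, then stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.

Lyse and centrifuge as before. On a reducing blot, compare matching cell equivalents of sediment and extract for FMRP and a known partner. Adopt the last dose before either protein's insoluble-to-soluble ratio clearly increases over the untreated aliquot's. Extend the series downward if every dose increases it.

**Before scaling up:** These doses are extrapolated from a delivered FMRP fragment and may shift with overexpression. Check for crosslinked species without reducing agent, and compare partner yield against a purification without DSP.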